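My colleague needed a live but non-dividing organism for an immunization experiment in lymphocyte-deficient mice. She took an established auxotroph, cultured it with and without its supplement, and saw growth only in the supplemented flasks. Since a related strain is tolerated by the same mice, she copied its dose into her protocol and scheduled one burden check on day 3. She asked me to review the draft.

Her flasks argue against revertants, but they cannot show whether traces of nutrient in tissue will support growth. Related auxotrophs can differ about thirtyfold in the concentration that rescues them, so the borrowed dose is unsupported. Slow growth that normal mice contain can kill deficient ones.

The main revision is to titrate the supplement for both strains together. She should wash each twice, then set up duplicate cultures at zero and in twofold steps from trace to saturating levels. Across three independent experiments, she should record where growth first exceeds the zero control and where it plateaus. Onset at low micromolar levels, or far below the tolerated relative, means she should assume replication and prefer the more stringent strain.

Since no cutoff is validated, she also needs a pilot of at least four weeks at the real dose, with wild-type controls and humane endpoints. Day 3 is too early, so counts should continue through day 12. Reculturing recovered organisms with and without supplement will separate reversion from rescue. She should measure cytokines too, because inflammation can kill at low burden.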